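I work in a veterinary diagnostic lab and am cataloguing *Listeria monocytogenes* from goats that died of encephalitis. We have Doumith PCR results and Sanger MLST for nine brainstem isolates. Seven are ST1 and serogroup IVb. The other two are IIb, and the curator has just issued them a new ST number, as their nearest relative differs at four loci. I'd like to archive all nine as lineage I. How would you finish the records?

The four-locus gap is what catches my eye. It makes your new ST a singleton, with no clonal complex to supply a lineage. Your label for those two would rest entirely on ORF2819, the IIb marker, which some lineage III strains share. Lineage III does occur in ruminants, and even a flawless PCR cannot rule it out.

Archive the ST1 isolates as lineage I now, and list the other two as "I or III possible, awaiting placement." Download the seven MLST gene sequences for several references from each of the four lineages. Concatenate yours and theirs in one order, align them, and make a bootstrapped neighbor-joining tree. Use whichever lineage your pair firmly joins. If the placement is shaky or the genes conflict, send the isolates for genome sequencing. Keep IIb as a PCR observation, without translating it into a serotype.

They may well prove to be lineage I. I know of no dependable mismatch rate for goat isolates, but you already hold the sequences needed to check yours.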